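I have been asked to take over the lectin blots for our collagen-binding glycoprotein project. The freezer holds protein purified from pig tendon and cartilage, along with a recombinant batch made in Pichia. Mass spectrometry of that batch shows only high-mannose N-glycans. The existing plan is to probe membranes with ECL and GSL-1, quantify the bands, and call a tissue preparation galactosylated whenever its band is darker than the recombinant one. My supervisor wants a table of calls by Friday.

Everything rests on the recombinant lane being blank, and I do not know that it is. ECL, GSL-1 and EEL can bind yeast protein showing only high-mannose glycans. With the first two, it can outshine a galactosylated form, so I could mark real positives as negative. A membrane gives me no protection, since the lectins are the same. The evidence is narrow, other labs report mixed results, and mannose has not been proved responsible. I will check our batch directly.

1. I will make negatives from the tissue protein, which is the change that matters most. ECL needs β1-4-galactosidase, while GSL-1 needs α-galactosidase plus α-N-acetylgalactosaminidase. Each digest gets a mock partner, and I will verify removal by mass spectrometry.
2. I will boil the samples in SDS loading buffer and separate them on the gel, so that associated glycoproteins are less likely to contribute to my band.
3. I will confirm equal transferred protein with an antibody against an unmodified peptide epitope. A loading series will show where signal still rises, since rankings can change with input.
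4. I will compare the digested and yeast lanes with buffer-only lanes and investigate any control well above them. The yeast batch qualifies only for a lectin that demonstrably fails to bind it.
5. For each lectin, I will set the cutoff at the mean of replicate digested bands plus three standard deviations. A positive must exceed it and fade on digestion.
6. I will probe every preparation with microvirin for high-mannose glycans. Where it binds, the galactose lectin signal is ambiguous, and loss after Endo H would implicate high-mannose or hybrid glycans.

My table will say galactosylated only where galactosidase sensitivity or mass spectrometry supports it. Competition with free sugar would show that the binding site is involved, but would not identify the glycan it bound.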